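An enzymologist naturally assumes that phosphate buffer merely holds the pH. With the antibiotic-degrading enzyme KPC-2, it also competes with substrate, probably by sitting in the pocket meant for the substrate's carboxylate. Substrates and inhibitors both seem weaker than they are. Even a poor mimic becomes a serious rival when there is enough of it.

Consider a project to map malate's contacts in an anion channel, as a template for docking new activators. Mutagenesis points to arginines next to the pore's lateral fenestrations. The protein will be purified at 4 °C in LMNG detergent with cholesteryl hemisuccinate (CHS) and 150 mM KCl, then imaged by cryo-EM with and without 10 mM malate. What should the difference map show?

Once more, a fixed part of the recipe shares a chemical group with the ligand and may claim its site. Malate is the substrate's counterpart, and the succinate of CHS is the phosphate's. With its sterol lodged in a fenestration, CHS can engage the arginines in both samples, probably excluding malate and preserving a lipid-plugged pore. Expect little difference at the site, and a docking template of the wrong state.

The remedies diverge, because phosphate is spread through the solution whereas CHS is concentrated in micelles. A low nominal concentration therefore gives no assurance, and neither does excess malate. Remove CHS altogether, starting at solubilisation, before attributing a blank difference map to absent voltage or bilayer. Collect both conditions and classify by pore and lipid density without symmetry. Look for an unplugged class with malate at the arginines, and test its contacts by mutagenesis and patch clamp before docking against it.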